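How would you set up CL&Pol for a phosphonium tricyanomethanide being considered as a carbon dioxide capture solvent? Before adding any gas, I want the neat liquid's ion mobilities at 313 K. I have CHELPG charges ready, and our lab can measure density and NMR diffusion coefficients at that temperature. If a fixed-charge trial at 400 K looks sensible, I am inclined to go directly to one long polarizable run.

Run the polarizable liquid twice at 313 K, once with your CHELPG anion charges and once with atomic dipole moment corrected Hirshfeld (ADCH) anion charges. Hold everything else constant, including the cation parameters, box size, thermostat and Lennard-Jones scaling.

The reason to suspect the charges comes from phosphonium tetracyanoborates at 298 K. In CL&Pol, those liquids diffuse several times too slowly with CHELPG, and their anions tend to aggregate. Yet their hot fixed-charge models show believable trends and their cations rank correctly, so a trial like yours would raise no alarm. For them, the remedy is ADCH on the anion with well depths scaled solely between cations and anions, which matches experimental density and diffusion. Scaling like-ion pairs on top of ADCH overshoots diffusion about tenfold, so you can see why the scaling must stay identical between your runs.

It isn't established that the problem extends to your anion or temperature. If your two runs differ severalfold in diffusion, the charge choice matters for your solvent too. Have the lab measure density and diffusion, and carry the set that fits them better into the gas simulations.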